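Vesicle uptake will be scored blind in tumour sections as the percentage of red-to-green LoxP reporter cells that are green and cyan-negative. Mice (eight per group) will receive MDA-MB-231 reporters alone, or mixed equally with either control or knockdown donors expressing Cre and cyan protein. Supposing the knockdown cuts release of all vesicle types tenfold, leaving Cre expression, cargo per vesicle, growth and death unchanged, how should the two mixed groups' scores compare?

I start with what turns a cell green. One successful Cre delivery switches it permanently, and its descendants inherit the colour, so the score reflects accumulated functional transfer. With donor numbers and cargo per vesicle unchanged, a tenth as many vesicles should give about a tenth the switching rate.

Could free Cre protein or RNA bypass the vesicles? Dying donors would leak both equally in the two groups, creating a floor that the knockdown couldn't lower. If that route supplied half the control signal, the tenfold difference would shrink to less than twofold. But naked RNA is rapidly degraded outside cells, and leaked Cre protein is dilute and enters the cytosol poorly. I see no reason to expect a contribution close to that size. Fusion with donors is another bypass, but hybrids should carry cyan and be largely excluded.

I also wonder about saturation, since a cell can switch only once. If control donors converted 90% of reporters, a simple independent-hit model would put the knockdown at about 21%, only around fourfold lower. At 10% conversion, however, the same model gives about 1%, and even at 30% it gives about 3.5%. Functional Cre delivery by vesicles is inefficient, so I expect these tumours to lie in the nearly proportional range.

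I therefore expect the knockdown mixture to score much lower than the control mixture, at roughly one tenth of its value after subtracting any background in the reporter-only tumours. As an illustration, a control score of 5% over a background of 0.1% would fall to about 0.6%.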